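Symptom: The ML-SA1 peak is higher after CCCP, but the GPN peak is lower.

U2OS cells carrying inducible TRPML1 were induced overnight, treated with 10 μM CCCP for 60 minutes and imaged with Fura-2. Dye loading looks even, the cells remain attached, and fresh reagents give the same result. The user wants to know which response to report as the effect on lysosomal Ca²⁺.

Report both, since either alone misleads. GPN approximates the amount stored, whereas ML-SA1 reflects release speed. Prolonged ROS exposure can make TRPML1 leaky yet responsive enough to overcome the loss, even at high expression.

Repeat with subsaturating agonist, using one probe per sister coverslip in Ca²⁺-free saline plus 1 mM EGTA. Normalize baseline-corrected peaks to vehicle. If GPN stays below one and ML-SA1 above, describe the result as consistent with tonic channel activation. Imaging cannot prove leakage, so check for elevated basal current by whole-endolysosome patch clamp.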